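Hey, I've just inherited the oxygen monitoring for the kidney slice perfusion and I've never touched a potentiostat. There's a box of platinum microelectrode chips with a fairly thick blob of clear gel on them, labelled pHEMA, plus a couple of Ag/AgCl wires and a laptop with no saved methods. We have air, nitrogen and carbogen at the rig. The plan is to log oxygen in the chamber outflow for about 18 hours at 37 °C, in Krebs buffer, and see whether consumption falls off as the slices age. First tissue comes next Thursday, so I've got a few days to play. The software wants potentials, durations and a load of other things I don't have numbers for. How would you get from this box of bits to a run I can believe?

I'd use brief, widely spaced measurements and prove them in an 18-hour run without tissue before Thursday.

1. Soak several chips overnight in PBS and keep them wet. Reject any with lifting gel.

2. Connect the working lead to the microelectrode, the reference to Ag/AgCl and the counter to a platinum wire or large on-chip electrode. At nanoamp currents, one Ag/AgCl wire can take both reference and counter leads.

3. In aerated PBS at 37 °C, sweep from 0 to -0.8 V at 20 mV/s. Find the plateau that disappears under nitrogen and choose its least negative end, usually around -0.6 V.

4. Select chronoamperometry. Start with a 2-second step once an hour, sampling at 100 Hz and averaging the last 0.2 seconds. Rest at open circuit. Keep the total pulse count low, since frequent pulsing under thick pHEMA can make the current creep upward. Thick gel can take over half an hour to respond, so faster readings add little. Fix the current range with room for carbogen, which gives about 4.5 times the air signal.

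5. Calibrate with nitrogen, air and carbogen at your working temperature, flow and pulse interval, allowing a day to get stable readings. These give roughly 0, 150 and 680 mmHg at sea level. Bicarbonate Krebs turns alkaline without CO2, so use a HEPES version for the first two.

6. Run the blank overnight in carbogenated, protein-free Krebs, ideally on three chips, aiming for drift below 5% and well below the expected tissue signal. Read a spare electrode only at the start and end. If only the active ones drift, lengthen the interval.

7. With tissue, measure inflow too, using a second sensor or a bypass every few hours, held long enough for the gel to equilibrate. Adjust flow for a 10 to 20% oxygen drop. Consumption is flow multiplied by the concentration difference, minus the blank, using about 1.3 µM per mmHg.

8. Finish by removing and weighing the slices, repeating the blank and recalibrating. A gain suggests pulsing drift and a loss suggests fouling, though they can mask each other. Upward outflow drift looks exactly like ageing tissue.

Use short PEEK or steel lines, because silicone leaks oxygen, and fit an upstream bubble trap. If the blank won't hold by Tuesday, borrow an optical flow-through sensor.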